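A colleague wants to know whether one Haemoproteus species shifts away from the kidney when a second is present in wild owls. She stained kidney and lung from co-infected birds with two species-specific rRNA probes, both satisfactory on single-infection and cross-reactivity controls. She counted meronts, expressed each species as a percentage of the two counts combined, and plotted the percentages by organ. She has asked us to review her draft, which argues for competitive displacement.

The displacement argument rests on percentages that may reflect staining. A probe can pass both controls yet miss meronts in co-infected tissue. Her denominator would hide that loss, making a poorly labelled species appear to have retreated. For now, the slides support detection only.

She should recut every kidney and lung block, placing a genus-probe section between the two species sections. Matching regions will give species densities A and B and genus density G, while repeated genus sections will show the sampling noise. Her percentages can stand wherever A + B agrees with G. A clear excess calls for checking cross-hybridization and genus staining. Wherever the sum is too low, she should show 1 − (A + B)/G as unassigned and plot the first species as an interval from A/G to 1 − B/G. This presumes that the genus probe sees both equally and no third species is present.

If the kidney and lung intervals overlap, she has not shown a difference in share. Even clearly separated intervals would not demonstrate competition, because nobody knows when, or in what order, these owls were infected.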